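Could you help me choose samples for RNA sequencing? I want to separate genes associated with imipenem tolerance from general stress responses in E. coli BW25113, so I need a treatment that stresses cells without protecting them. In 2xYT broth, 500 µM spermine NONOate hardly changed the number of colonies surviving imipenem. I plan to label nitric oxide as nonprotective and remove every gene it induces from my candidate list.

Counts like yours can arise because richly fed cells apparently preserve their proton motive force under nitric oxide, leaving them vulnerable to imipenem. Your filter might therefore discard relevant genes.

Before sequencing, rerun that same dose on exponential cells in minimal salts with 0.4% glucose, alongside 2xYT. Use nonlethal CCCP, around 50 µM, as a positive control for protection. Compare depolarization after 15 minutes using DiSC3(5), with untreated and depolarized references. If glucose cultures depolarize further and gain more protection, label your treatment nonprotective in 2xYT only, and abandon the blanket filter.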